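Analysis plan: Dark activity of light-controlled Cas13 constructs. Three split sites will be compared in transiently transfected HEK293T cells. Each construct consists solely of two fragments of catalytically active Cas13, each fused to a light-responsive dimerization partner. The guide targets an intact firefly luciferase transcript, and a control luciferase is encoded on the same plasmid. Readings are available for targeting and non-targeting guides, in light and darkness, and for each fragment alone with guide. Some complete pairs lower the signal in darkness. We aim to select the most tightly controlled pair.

Guide-independent editing is a concern when a Cas13 fragment carries an intact, overexpressed hyperactive deaminase. That enzyme works regardless of illumination, so variant comparisons then come before guide or split-site changes. These constructs contain no deaminase, and their output is RNA cleavage, which requires the fragments to come together. We will therefore use the standard comparison of split sites.

For each well, we will divide firefly signal by control signal. Within each construct and lighting condition, knockdown will be calculated as one minus the ratio of the targeting mean to the non-targeting mean. We will inspect raw control readings for losses that could distort normalization.

Single-fragment wells will check that neither half, with guide, lowers the signal by itself. Dark knockdown that requires both halves will be interpreted as light-independent reassembly.

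We will report light and dark knockdown with confidence intervals across independent transfections. Among pairs with adequate induced knockdown, we will select the one with the least dark activity. If all remain leaky, we will try other split sites or dimerizers.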